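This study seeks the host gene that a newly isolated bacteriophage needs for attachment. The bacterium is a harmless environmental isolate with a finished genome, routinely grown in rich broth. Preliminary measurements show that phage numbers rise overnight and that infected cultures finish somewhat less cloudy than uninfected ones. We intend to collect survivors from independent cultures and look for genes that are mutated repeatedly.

The first analysis will establish where selection is possible. Medium can alter receptor display, and when sensitive bacteria escape killing, picking survivors mostly recovers the parent.

For rich and minimal media, we will record a day's optical density from 10⁵ CFU/mL, uninfected and at a multiplicity of infection of 1. The score is infected curve area divided by uninfected area. A low-scoring medium that visibly clears will be fixed for every later step, including starter cultures and confirmation. Minimal medium does not always win, and reports disagree, so this comparison is our check.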